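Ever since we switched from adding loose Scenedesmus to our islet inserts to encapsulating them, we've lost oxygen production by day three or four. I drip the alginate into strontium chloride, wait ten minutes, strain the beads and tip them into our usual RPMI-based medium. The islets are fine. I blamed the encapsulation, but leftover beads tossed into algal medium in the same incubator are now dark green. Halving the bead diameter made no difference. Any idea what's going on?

My best bet is the direct move from strontium into RPMI, which can kill freshly encapsulated Scenedesmus over several days. Your loose algae tolerated RPMI and your leftovers tolerated encapsulation, which points to the combination. Smaller beads making no difference argues against a diffusion limit.

These are the causes I'd consider, in order:

1. The algae need their own medium first. Immediately after straining, soak the beads in algal medium, ideally TRIS-phosphate, for a full five minutes. A quick rinse helps little. Why this works is unclear, and it may not be enough for undiluted RPMI, so test it as below. If it falls short, give the beads one or two days in algal medium under light before they meet the islets.
2. Strontium is carrying over. It may stress the algae directly or precipitate phosphate, which is plentiful in RPMI, so look for cloudiness in or around the beads. Wash three times for five minutes in at least ten bead volumes of algal medium, as saline may not replace the soak. Avoid PBS, citrate and strong chelators, which weaken the gel.
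3. The beads get too little light in the inserts. This is less likely, but they may sit somewhere more shaded than the loose cells did. Spread them in a single layer facing the lamp.

To tell these apart, split one batch five ways, without spending any islets. Put one portion straight into your RPMI medium. Before transferring the next three, soak one for five minutes, wash one three times, and wash and rest the other. Keep the fifth in algal medium. Match the bead numbers, volumes and lighting, then compare oxygen production in light and darkness four and seven days after transfer, since even soaked algae can lag. If the soak alone rescues them, make that routine. If they need the extra washes, suspect carryover. If they also need the rest, keep it. If all five thrive, look at shading in the inserts or medium exhaustion with islets present.

You can get a head start today by moving some of those dark green leftovers into the RPMI medium. If they're still producing after five days, pre-growing the beads is a workable fix. If even they fade, acclimatise beads through 25%, 50% and 75% RPMI medium for a day each, or swap in fresh ones every two days.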